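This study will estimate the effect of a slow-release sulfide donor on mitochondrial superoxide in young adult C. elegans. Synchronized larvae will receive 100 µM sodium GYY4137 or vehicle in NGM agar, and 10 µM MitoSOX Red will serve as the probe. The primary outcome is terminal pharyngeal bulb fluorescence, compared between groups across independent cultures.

Only worms treated without dye, washed three times, and then stained on donor-free plates will enter the analysis. On a shared plate, GYY4137 can extinguish the probe's fluorescence and create a false treatment effect.

Because support for this interference is slight and sequential staining is unvalidated, we will check both first. Dye with donor and dye with vehicle will be compared without worms, on plates and in superoxide-generating buffer. After subtracting matching dye-free blanks, we will divide the donor reading by the vehicle reading. A ratio below one, beyond replicate variation, will indicate interference.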